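Someone studying protein droplets would naturally assume that the frequency where elastic and viscous responses cross reveals how quickly the internal network rearranges. That holds for one relaxation process. If a second, faster one contributes enough viscosity, the inferred time is far too short, and samples can be misranked.

Similarly, in nucleotide competition assays on the protein KRas, a slow signal is attributed to competitor release. Some probably comes from protein gradually becoming able to bind, and a model lacking that step should overestimate how fast the competitor binds.

Both analyses undercount the processes at work.

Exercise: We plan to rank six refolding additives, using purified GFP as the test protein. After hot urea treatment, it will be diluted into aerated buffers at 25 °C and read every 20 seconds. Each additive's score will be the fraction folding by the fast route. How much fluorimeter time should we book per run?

Solution: Booking only enough time for folding presumes that nothing else contributes, and an uncounted process contaminates the counted ones. GFP's counterpart to the sluggish KRas is probably immature protein, which matures after refolding. Even unreduced preparations typically gain 10–20% of their recovery this way, at about 0.02 min⁻¹. Counted as folding, this depresses the scores, perhaps unequally. The droplets' extra process is fast, but this one is slow and demands patience.

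Book at least three hours, aiming for five maturation half-times. Include GFP denatured with 5 mM dithionite and diluted into each dithionite-free buffer, repeating this for any other variant used. Fit the ordinary traces with three exponentials. Where the free third rate matches reoxidation, exclude that phase and score the fast amplitude over the sum of the first two.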